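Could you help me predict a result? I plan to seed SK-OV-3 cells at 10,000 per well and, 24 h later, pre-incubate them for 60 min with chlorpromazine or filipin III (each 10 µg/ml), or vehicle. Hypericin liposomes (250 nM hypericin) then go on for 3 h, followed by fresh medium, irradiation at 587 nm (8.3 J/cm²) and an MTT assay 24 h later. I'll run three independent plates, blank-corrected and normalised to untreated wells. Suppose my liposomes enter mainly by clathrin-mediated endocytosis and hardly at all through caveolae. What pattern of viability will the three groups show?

Let's follow the hypericin. Light at 587 nm excites it, and the resulting singlet oxygen kills cells roughly in line with how much they took up. If we block the main entry route, we should therefore protect them.

Could the inhibitors spoil that picture by being toxic themselves? Chlorpromazine at 10 µg/ml is about 28 µM, a usual endocytosis-blocking dose, although near the upper end of what cells tolerate. Its phototoxicity needs ultraviolet light, so our lamp should not trigger it. Filipin is also at a high dose and can permeabilise membranes. Since we normalise to untreated wells, any such damage lowers the reading. But if vehicle left, say, 30% alive and blocking uptake restored 70%, chlorpromazine would have to kill over half the cells to erase the rescue. That is unlikely with one to four hours of exposure. Inhibitor-only wells, irradiated alongside, will let us correct for smaller losses.

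Could hypericin bypass the block? It is lipophilic, so some can transfer from liposomes into cell membranes. That would limit protection, but abolishing it would require transfer to dominate delivery, whereas we are supposing mainly clathrin-mediated entry.

So we expect low viability with vehicle, similarly low viability with filipin (perhaps somewhat lower from its own toxicity), and clearly higher viability with chlorpromazine. The rescue should be partial, staying below untreated wells, because inhibition is incomplete and some hypericin still gets in. The exact percentages depend on how strongly this formulation kills at your light dose.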